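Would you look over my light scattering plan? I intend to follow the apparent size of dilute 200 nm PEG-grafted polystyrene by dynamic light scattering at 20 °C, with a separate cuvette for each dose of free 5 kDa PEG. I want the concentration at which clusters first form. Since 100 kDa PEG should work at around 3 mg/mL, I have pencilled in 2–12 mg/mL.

That whole range could show only single particles, since short PEG appears to need perhaps 40–50 times the long-chain mass. Use 0, 15, 40, 80 and 150 mg/mL, made from a 300 mg/mL stock, with 100 kDa controls at 1, 3 and 6 mg/mL. Enter each solution's viscosity when calculating size, and score every cuvette by microscopy and sediment for up to two weeks. If only the long chains give clusters, try up to about 300 mg/mL from a stronger stock. Otherwise, concentrate your scattering measurements around the lowest dose that clusters.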